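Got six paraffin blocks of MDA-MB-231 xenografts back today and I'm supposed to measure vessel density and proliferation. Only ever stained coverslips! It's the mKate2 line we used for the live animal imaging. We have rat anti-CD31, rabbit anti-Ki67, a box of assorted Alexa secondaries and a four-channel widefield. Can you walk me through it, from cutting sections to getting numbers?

I'd co-stain Ki67 with anti-rabbit Alexa 488 and CD31 with anti-rat Alexa 647, plus DAPI. Leave red empty, because mKate2 fluorescence can survive paraffin processing and overlaps Alexa 555, 568 and 594. Check your CD31 clone first: SZ31 works well in paraffin, whereas MEC13.3 and 390 often fail after formalin.

Chill the blocks on wet ice, cut 4 µm sections, float at 42 °C and collect on charged slides. Get a microtome lesson or ask histology to cut them. Take three levels 100 to 200 µm apart, with spares. Dry overnight and bake for an hour at 60 °C. Dewax in xylene (three times 5 minutes), then go through 100%, 100%, 95% and 70% ethanol to water, 3 minutes each. Never let them dry afterwards.

Heat in Tris-EDTA, pH 9, at 95 °C for 20 minutes to unmask epitopes, and cool for 30. Citrate, pH 6, is gentler if sections lift. Ring with a hydrophobic pen and block for an hour in PBS with 0.1% Triton and 5% serum from the secondaries' host. Apply both primaries overnight at 4 °C in a humid box, starting around 1:200 for Ki67 and 1:20 to 1:50 for CD31. Wash three times, add cross-adsorbed secondaries (mouse-adsorbed for anti-rat) at 1:500 for an hour, wash, add DAPI and mount in antifade.

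Pilot one block, including a retrieved no-primary section viewed in every channel. Red cells glow broadly, so don't score them as vessels. If you lack a far-red filter, use 488 for each marker on adjacent sections.

Image about ten systematically spaced 20x fields per section at fixed exposures, avoiding necrosis and folds. In QuPath, detect nuclei on DAPI and report percentage Ki67 positive from at least 1,000 tumour cells. Threshold CD31 for percentage area and vessels per mm² of viable tumour. Average per tumour, since your replicates are the animals.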